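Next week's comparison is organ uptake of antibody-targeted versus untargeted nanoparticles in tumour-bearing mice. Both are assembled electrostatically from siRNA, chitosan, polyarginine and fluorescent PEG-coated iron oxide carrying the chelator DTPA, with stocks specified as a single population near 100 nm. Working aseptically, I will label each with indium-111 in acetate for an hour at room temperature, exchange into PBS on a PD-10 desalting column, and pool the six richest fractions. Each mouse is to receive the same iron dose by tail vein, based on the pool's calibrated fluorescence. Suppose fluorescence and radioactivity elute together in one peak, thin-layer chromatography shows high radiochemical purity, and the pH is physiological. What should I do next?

The indium could remain free or bind to DTPA. Free indium acetate is small enough to lag on the PD-10, so one shared peak with high radiochemical purity makes it an unlikely contaminant. DTPA holds indium well enough for an ordinary uptake study, and the physiological pH shows that acidity from labelling is no concern for injection.

The particles themselves have had a rougher journey. They are held together by charge, and have moved from acetate into PBS. Chitosan has a pKa near 6.5, so it goes from mostly charged in mildly acidic buffer to roughly a tenth charged at pH 7.4, where it is also poorly soluble. Salt screens the remaining charges, and phosphate can bridge polyarginine chains. PEG offers some protection, but the complexes could clump or come apart, and the 100 nm specification describes only the stocks.

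Would our checks reveal that? A PD-10 excludes essentially everything above a few nanometres, so intact complexes, released iron oxide particles and modest aggregates all emerge together. Dye and chelator both sit on the iron oxide, so their signals would coincide in every case, and thin-layer chromatography would count them all as bound. Material trapped on the column matters less, because we calculate the dose from the recovered pool, but equal iron does not mean equal size.

After tail vein injection, aggregates several micrometres across would lodge in the lung capillaries, while smaller clumps would be cleared rapidly by liver and spleen. The antibody changes the surface, so the two formulations may clump differently, and we could mistake that difference for targeting.

Our next step should be to measure the size distribution of both final labelled pools in PBS by dynamic light scattering, against their stocks and close to injection time. Aggregation is a real possibility rather than a certainty, but I am sure the present checks cannot exclude it. We inject only if both remain single populations near 100 nm.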